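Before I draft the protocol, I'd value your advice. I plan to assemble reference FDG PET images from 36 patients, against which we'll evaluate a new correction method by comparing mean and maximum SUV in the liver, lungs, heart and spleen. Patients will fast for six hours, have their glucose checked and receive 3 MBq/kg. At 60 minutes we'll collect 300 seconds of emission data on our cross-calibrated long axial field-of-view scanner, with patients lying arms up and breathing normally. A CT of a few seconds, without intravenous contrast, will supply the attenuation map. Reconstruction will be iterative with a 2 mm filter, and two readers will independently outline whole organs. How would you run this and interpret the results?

Attenuation correction assumes that tissue sits in the same place during CT and PET. Your CT catches one moment of breathing, while the PET averages dozens of breaths. Is that enough to matter? The diaphragm moves roughly 1–2 cm, and lung is about a third as dense as liver, so yes. An inspiratory CT assigns lung attenuation to the liver dome and upper spleen, potentially lowering local SUV by tens of percent, and the lung bases and heart border suffer too. Whole-liver means will shift much less, but lung maxima could easily come from misplaced liver. Both readers would inherit the same error, and a better correction method could look worse for disagreeing with it.

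So I'd acquire the CT at relaxed end-expiration, or use a respiratory-averaged CT, and inspect every fusion, realigning and reconstructing where needed. I'd make mean SUV the primary measure, excluding roughly 2 cm either side of the diaphragm, and report whole-organ values and maxima secondarily. Don't count disagreement near the diaphragm against the new method until you've checked the reference's alignment.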